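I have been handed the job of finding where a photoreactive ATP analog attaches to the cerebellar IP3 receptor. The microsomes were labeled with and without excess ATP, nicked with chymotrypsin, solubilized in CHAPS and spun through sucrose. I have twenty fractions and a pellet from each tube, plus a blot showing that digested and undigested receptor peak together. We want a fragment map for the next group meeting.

That blot tracks only the antibody's epitope. A heavily labeled domain could have stayed near the top without noticeably slowing the remainder. Evidence for such losses is slim, so I will check. I'll examine every fraction and pellet for protein and label, then identify ATP-competable bands by mass spectrometry, since other ATP-binding proteins will show competition too. I'll also load a labeled digest of purified receptor directly, looking for bands my peak lacks. Only then will I assign shares, summing each receptor fragment's loading-corrected, competable signal across the gradient.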